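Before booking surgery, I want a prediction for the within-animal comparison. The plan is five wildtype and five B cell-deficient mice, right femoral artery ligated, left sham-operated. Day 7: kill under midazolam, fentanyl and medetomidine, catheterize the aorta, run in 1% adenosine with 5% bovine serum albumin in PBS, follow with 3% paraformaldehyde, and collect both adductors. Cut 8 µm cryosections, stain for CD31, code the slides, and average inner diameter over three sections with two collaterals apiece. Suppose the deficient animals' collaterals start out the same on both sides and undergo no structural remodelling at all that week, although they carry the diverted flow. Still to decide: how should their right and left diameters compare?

My first concern is tone. In life, the right collaterals carry diverted flow and can dilate without growing, so fixing them in that state could mimic remodelling. Medetomidine could also constrict the vessels. But for either to matter, a difference in contraction would have to survive the perfusion. Adenosine at 1% is roughly 37 mM, far above what is needed to relax these arteries, and it arrives in nominally calcium-free buffer that washes out the blood before fixation. I would expect both sides to be fixed close to fully relaxed, with little of the earlier difference remaining.

I also wonder about filling pressure, since the ligature stays in place and lowers pressure towards the distal end of the right collaterals. They are still fed from above the ligature, though, and relaxed arteries change diameter only modestly with pressure once well distended. With steady aortic perfusion and sections from matching levels, I would expect a small effect at most.

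So I predict essentially equal right and left inner diameters in the deficient mice, a ratio near 1 within sectioning scatter. Diverted flow alone should leave no appreciable enlargement after this preparation, whereas wildtype collaterals that have remodelled should be wider on the right.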